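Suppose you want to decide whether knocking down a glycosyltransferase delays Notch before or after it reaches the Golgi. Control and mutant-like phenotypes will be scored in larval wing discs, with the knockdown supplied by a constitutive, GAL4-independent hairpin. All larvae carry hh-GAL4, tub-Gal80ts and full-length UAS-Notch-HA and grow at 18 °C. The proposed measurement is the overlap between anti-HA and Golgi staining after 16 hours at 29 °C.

**1. Why will this measurement struggle to locate the delay?**

Sixteen hours of synthesis supplies Notch of many ages, and Golgi overlap reflects both arrival and departure. You need protein that starts together in one compartment. Two hours at 29 °C already gives antibody-detectable Notch in well-separated posterior cells, in perinuclear puncta of endoplasmic reticulum (ER).

**2. What must you see before starting the clock?**

Unshifted discs must be blank, and the unchased signal must lie in the ER. In both backgrounds, stain unshifted, two-hour and overnight siblings for HA and Calnexin99, and image the whole cell height. The overnight discs confirm that the transgene and antibody work.

**3. How do you then locate the delay?**

Return pulsed larvae to 18 °C and fix after 0, 1, 2 and 4 hours, staining separate discs for Calnexin99 and Golgin84 alongside HA. Normally, some Notch reaches the Golgi at one hour and it covers the apical membrane at two. If knockdown prolongs the ER signal, place the delay before the Golgi. If Golgi arrival is punctual but apical arrival is late, place it afterwards.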